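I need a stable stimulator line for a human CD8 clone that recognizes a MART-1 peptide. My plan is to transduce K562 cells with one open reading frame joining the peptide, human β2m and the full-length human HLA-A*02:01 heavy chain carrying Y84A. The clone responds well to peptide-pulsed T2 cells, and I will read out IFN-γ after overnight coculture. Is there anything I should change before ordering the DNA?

**Best answer:** Order it as designed. The time to worry is when a single-chain trimer combines a chimeric HLA-A2/H-2Kb heavy chain with mouse β2m and either Y84A or a disulfide trap. Those can leave a proven TCR completely unstimulated, so that chimera is best started with human β2m, native Y84 and H74L, although nobody knows which change matters. Your heavy chain and β2m are both entirely human, and Y84A is a standard choice there. Confirm surface expression and run your coculture alongside an irrelevant-peptide trimer, as usual.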